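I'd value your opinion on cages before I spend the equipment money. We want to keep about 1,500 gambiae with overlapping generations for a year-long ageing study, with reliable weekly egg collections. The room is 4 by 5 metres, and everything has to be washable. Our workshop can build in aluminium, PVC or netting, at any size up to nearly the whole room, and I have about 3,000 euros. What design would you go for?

I'd build three 60 cm cubes, two holding 750 adults each and one spare for rotating through the wash. Colonised gambiae mate well at that size, and you can reach every corner for eggs and dead adults.

Use anodised aluminium frames, slide-out PVC floor trays and removable white polyester netting with openings under 1 mm. Give each two sleeves and a mesh roof supported for the feeder. Allow roughly 1,200 euros for cages and spare covers, 800 for shelving, dusk lighting and loggers, and reserve the rest.

If you need one interbreeding population, build two 120 by 60 by 60 cm cages and alternate them. A walk-in is only worthwhile if flight or swarming is under study. If you build one with a shiny aluminium floor, females may lay on it in darkness, so aim a dim lamp at the egg dish overnight, near their resting shelter. Whichever design you choose, trial one cage through two egg collections first, washing the untreated netting beforehand.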